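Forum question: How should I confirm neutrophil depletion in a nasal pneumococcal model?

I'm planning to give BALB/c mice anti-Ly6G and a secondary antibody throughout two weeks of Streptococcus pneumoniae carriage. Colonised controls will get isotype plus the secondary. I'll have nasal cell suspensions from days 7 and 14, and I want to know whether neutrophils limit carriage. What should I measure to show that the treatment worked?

Best answer: Count Siglec-F+ and Siglec-F− neutrophils separately. In female C57BL/6 mice with a first Bordetella pertussis infection, repeated anti-Ly6G plus secondary lowers the nasal Siglec-F+ subset more consistently than the Siglec-F− subset. A falling total can therefore conceal cells that are still there. Results differ between labs, and the pattern isn't established for your strain or bacterium, so test for it in your mice.

Stain Siglec-F on the surface, outside any dump channel. Then fix, permeabilise and stain Ly6G intracellularly, since the injected antibody masks it on the surface. Split CD11b+ Ly6G+ cells by Siglec-F. For each subset and day, calculate percentage depletion as 100 × (1 − mean treated count / mean same-day control count), with a confidence interval.

Why the subsets respond differently is unsettled. The antibody may hinder recruitment of Siglec-F+ cells, or both kinds may be removed while marrow replaces only the Siglec-F− ones. Your counts won't distinguish these ideas, and neither changes the procedure. Choose thresholds beforehand, and call the nose depleted only if both intervals clear them on both days.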